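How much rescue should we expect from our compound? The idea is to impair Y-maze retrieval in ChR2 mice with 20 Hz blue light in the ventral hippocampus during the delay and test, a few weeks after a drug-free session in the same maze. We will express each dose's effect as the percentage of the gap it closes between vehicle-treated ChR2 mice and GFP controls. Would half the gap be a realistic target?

Your GFP mice will be lit through the delay and test of a repeat session, and under those conditions even opsin-free mice perform at chance, probably owing to the light. Expect no gap to close, and a rescue percentage that divides by roughly zero.

Before dosing, compare tethered, opsin-free mice with the laser on and off, matching your schedule and prior maze exposure. Calculate power from the laser-on margin above 50%, never from a sample-phase baseline. Start the drug study only if that margin is clear, and otherwise redesign the task.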